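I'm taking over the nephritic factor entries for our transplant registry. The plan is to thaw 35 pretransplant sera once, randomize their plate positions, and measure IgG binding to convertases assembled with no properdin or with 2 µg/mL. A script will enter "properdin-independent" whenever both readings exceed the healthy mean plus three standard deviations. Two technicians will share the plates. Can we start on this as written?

The script throws away how far each signal moves, and it sees only one dose of the thing that moves it. Any test built that way can miss a strong inhibitor: a reading that starts at four times the cutoff and halves is still positive. It also leaves me guessing what happens to activity at a higher dose.

Circulating properdin is higher than our 2 µg/mL. Antibodies that stabilize the convertase in serum only once properdin is blocked mostly keep enough binding at our dose to pass. Perhaps they compete with properdin, though that hasn't been proved. Either way, the registry would gain false independent entries and lose the inhibited ones.

We can't start yet, because two positive readings don't demonstrate independence. I'll have the subtype field filled from function instead. Each serum gets mixed 1:1 with normal serum for two-step rabbit erythrocyte assays, assembling convertases under C5 blockade with and without a properdin inhibitor. We'll score at about 30 and 40 minutes unblocked and 50 and 60 minutes blocked, against pooled normal serum and separate healthy-donor cutoffs. Positive in both means independent, and positive only when blocked means inhibited. The ELISA becomes a supporting titration, with zero, 0.5, 1, 2, 4 µg/mL and higher, and I'll compare its IC50 values and confidence intervals with typed references.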